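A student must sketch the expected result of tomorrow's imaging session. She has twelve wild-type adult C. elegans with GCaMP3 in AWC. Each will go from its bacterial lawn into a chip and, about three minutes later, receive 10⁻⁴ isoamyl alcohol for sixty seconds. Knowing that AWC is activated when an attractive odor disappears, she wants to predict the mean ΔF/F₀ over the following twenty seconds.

Start with one animal's background-subtracted fluorescence:

F(t) = F₀[1 + g·r(t)] + noise.

Here r(t) is the removal response of a starved worm, and g describes how much of it the animal's feeding history permits. Normalizing gives ΔF/F₀ = (F − F₀)/F₀, and averaging across animals leaves approximately g·r(t).

The prediction therefore rests on g. Copying a familiar trace sets it to one, and shrinking that trace assumes that food merely weakens the response. But in wild-type adults fresh from a lawn, g can be effectively zero. Her worms leave food only for loading, so she should draw a flat line near zero. Tenfold more odor is unlikely to change it.

Individual maxima will still be positive, because taking a maximum selects upward noise. She should compare them with maxima from buffer-only switches.

Findings vary between laboratories, so she should check this prediction by imaging separate groups of at least ten after 0, 15, 30, 60 and 120 minutes without food. The shortest interval giving reliable responses, with chip time included, becomes her standard preparation.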